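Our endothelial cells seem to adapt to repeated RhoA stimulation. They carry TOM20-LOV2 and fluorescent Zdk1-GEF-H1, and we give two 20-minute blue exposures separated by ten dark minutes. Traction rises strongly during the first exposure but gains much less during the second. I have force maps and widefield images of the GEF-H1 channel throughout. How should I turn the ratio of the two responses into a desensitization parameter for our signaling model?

That ratio measures desensitization only if the cells received two comparable inputs. Your anchor tends to aggregate and may leave much of the GEF-H1 cytosolic between exposures, despite LOV2's rapid dark reversion. The second exposure would then have little left to release, imitating adaptation.

Start with the cargo images. Extract each cell's minimum intensity from a region avoiding the nucleus and packed mitochondria, and correct for bleaching. Compute R = (F_lit − F_end)/(F_lit − F_base), where base precedes stimulation, lit is the first full release and end immediately precedes the second exposure. Calculate traction ratios only for cells with R near 1, restored mitochondrial labeling and a comparable second release. Record aggregates and report all exclusions.

If hardly any cells reset, leave the parameter unfitted. Repeat with dim light, a gap of over half an hour, and a TOM20–coiled coil–moxBFP–coiled coil–LOV2 anchor, saving BFP imaging until last. Collect at least twice your target number, expecting to lose about half. Experience with this design is narrow, so verify recapture in your endothelial cells first.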